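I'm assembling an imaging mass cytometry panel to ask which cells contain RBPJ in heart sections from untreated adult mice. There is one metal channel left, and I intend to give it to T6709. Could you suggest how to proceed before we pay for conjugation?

Metal counts record bound antibody, so they inherit its blind spots. T6709 scarcely labels resting adult mouse heart sections even though RBPJ is there. Injury brings strong labelling with little change in total-RBPJ staining. Outcomes vary by laboratory, so first compare T6709 with a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal, by immunofluorescence on adjacent untreated sections. Include no-primary and, ideally, knockout controls. Unless T6709 also stains clearly and specifically, conjugate the total-RBPJ antibody, recheck its staining, and give it the channel.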